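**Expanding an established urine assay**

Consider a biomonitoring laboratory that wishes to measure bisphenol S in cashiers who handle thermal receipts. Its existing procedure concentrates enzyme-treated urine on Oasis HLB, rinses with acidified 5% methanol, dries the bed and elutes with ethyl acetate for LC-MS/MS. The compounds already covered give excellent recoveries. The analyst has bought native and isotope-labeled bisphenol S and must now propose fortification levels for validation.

General-purpose polymeric sorbents are not interchangeable. Under these conditions, HLB recovers most compounds fully but can lose certain phenols and acids, including bisphenol S. For the worst affected, assuming normal recovery is about tenfold too optimistic. Bond Elut Plexa can perform much better for them, although the order may reverse for polar neutrals. The evidence is narrow, the cause is unproven, and the warning does not extend to methanolic or basic eluents.

The analyst should therefore begin by testing both sorbents with every analyte. For each, prepare blanks and six portions of pooled urine, fortifying three before extraction and three afterwards. Use labeled bisphenol S, since urine often contains the native compound.

Recovery (%) = 100 × area when fortified before / area when fortified afterwards.

Trace any shortfall by analyzing the load effluent and rinse, which reveal poor retention, and a further methanol elution, which reveals incomplete release. Change the sorbent or eluent accordingly.

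Finally, determine the matrix factor, the post-extraction spike area divided by the solvent standard area, in dilute and concentrated urines. Choose fortification levels that remain measurable after multiplying the solvent response by both fractional recovery and this factor.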